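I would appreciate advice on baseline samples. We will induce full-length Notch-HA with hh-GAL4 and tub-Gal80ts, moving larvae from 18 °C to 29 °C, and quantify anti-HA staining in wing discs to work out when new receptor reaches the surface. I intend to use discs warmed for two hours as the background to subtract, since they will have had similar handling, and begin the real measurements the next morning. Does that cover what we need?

Use unshifted siblings for background. Two hours at 29 °C already produces detectable Notch in scattered single cells, so you would be subtracting real signal, and by morning you would have missed surface arrival.

Make the two-hour discs your starting sample. Stain them beside unshifted and overnight discs for HA and Calnexin99, imaging the entire cell depth. Confirm that unshifted discs are blank and the early perinuclear puncta lie in the endoplasmic reticulum. Then return pulsed larvae to 18 °C and score surface arrival after 0, 1, 2 and 4 hours.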